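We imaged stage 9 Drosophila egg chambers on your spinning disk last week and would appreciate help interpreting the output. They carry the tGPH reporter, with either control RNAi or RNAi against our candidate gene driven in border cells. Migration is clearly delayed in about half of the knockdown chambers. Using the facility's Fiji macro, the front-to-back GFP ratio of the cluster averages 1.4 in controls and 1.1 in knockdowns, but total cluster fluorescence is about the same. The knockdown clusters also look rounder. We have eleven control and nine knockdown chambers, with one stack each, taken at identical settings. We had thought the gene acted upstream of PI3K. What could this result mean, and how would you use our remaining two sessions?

My best guess is that the knockdown disrupts cluster polarity, which doesn't yet place your gene upstream of PI3K. Total fluorescence mostly reflects reporter abundance, since tGPH relocates when PIP3 changes. Rounding or delayed migration could itself flatten the ratio, and nurse cell membranes contribute signal.

First, check what the macro measures, then reanalyze blind, scoring membrane-to-cytoplasm ratios at front and back. Plot each chamber against roundness and distance migrated.

Use session one for tGPH with a red membrane marker in border cells, aiming for 15 to 20 chambers per genotype at matched positions. Use session two for an independent RNAi and movies around detachment, every two minutes.

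Reduced normalized signal before rounding would support an upstream role. Normal signal would point toward adhesion or protrusion defects. In that case, confirm that PI3K inhibition lowers the signal, since strongly expressed tGPH might bind other lipids when PIP3 is scarce.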